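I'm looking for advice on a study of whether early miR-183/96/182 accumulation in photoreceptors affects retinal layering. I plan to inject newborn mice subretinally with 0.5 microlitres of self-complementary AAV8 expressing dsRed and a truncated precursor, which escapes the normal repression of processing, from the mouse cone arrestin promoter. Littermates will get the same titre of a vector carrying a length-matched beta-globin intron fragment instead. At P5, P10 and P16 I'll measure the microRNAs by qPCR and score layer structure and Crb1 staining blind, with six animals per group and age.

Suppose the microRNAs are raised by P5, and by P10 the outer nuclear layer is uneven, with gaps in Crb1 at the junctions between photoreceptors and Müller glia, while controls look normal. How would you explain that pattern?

The most likely explanation is that premature miR-183/96/182 accumulation disturbs layering by weakening the Crb1-containing junctions between photoreceptors and Müller glia. This would suggest that the normal delay in processing gives those junctions time to mature.

Crb1 helps maintain the outer limiting membrane, which holds photoreceptors in an orderly sheet. Where it is interrupted, nuclei can shift out of position and the outer nuclear layer becomes uneven. The timing fits, since the microRNAs rise by P5 and the defect appears by P10, while the retina is still organizing.

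Subretinal injection can itself distort a newborn retina, but your control littermates receive the same detachment, capsid, titre and dsRed expression. Their normal layering, scored blind, makes the procedure an unlikely cause.

The staining places the defect at the junctions, although it does not distinguish direct repression of Crb1 from secondary loss of the protein there. Your P16 animals will show whether the disruption persists, worsens or recovers.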